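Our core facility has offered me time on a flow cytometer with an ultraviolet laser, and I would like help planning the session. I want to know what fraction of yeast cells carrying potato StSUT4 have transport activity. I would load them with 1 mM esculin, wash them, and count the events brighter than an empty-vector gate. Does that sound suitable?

Your gate could score working cells as negative. In bulk yeast readings, StSUT4 can stay at background with 1 mM esculin, so check for the same problem in cytometry. Load at 8 mM and pH 5, and set the gate using empty-vector cells loaded identically. Add 20 mM sucrose to a parallel tube to see whether the population dims. As labs obtain mixed results, bring both 1 and 8 mM samples to the first session. Do your counting at the lowest concentration that produces a sucrose-sensitive shift beyond the control.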